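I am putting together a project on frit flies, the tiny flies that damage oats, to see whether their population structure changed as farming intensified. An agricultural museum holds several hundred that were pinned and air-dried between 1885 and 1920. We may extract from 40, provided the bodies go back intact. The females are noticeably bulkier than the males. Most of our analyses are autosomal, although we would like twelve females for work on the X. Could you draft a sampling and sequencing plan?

The quality of a genome from a tiny, long-dried insect seems to depend more on how well its DNA survived than on how much it had in life. Expect trouble mainly from your bulkier females, which may have decayed for longer before drying out. Even a male of about 1 mg can be enough after a century or two, so choosing by bulk could work against you.

This expectation comes from limited Drosophila evidence, and other labs report mixed outcomes. Treat it as something to test in frit flies.

**Selection.** Keep the twelve females, since males provide only one X at half depth. Fill the other 28 places with males, and have both sexes represented within collections.

**Budget.** Expected weak libraries = females × (1/3 to 1/2) + males × 1/10. That gives four to six females and about three males, so earmark roughly two thirds of your spare capacity for the females. These rates are only starting guesses.

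**Bench work.** Give each intact fly two hours at 56°C in lysis buffer containing proteinase K, with no shaking. Paired 50 bp reads will cover the expected inserts of around 50 bp.

**First run.** Sequence lightly, then adjust each library's share using its duplication, mapped fraction and insert length. Short inserts warn particularly of poor breadth.

**Main run.** Mark genomes under 10× depth or 80% breadth as weak, and buy more reads for those with unsequenced molecules left. For any that still fall short, keep only the commonest base per site and score one allele.

**Validation.** Verify sex from the ratio of X to autosomal depth, expecting about 1 for females and 0.5 for males. Then see whether females really have poorer autosomal coverage than males from the same collection, which keeps age and handling out of the comparison. Finally, compare the A/T share of singletons with that in modern frit flies. An excess suggests deamination, in which case those variants should stay out of analyses that depend on rare alleles.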